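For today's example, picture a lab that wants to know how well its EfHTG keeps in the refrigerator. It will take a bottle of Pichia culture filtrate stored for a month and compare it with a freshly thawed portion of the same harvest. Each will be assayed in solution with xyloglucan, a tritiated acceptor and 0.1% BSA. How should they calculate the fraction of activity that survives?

You may remember that this enzyme performs much worse on filter paper in 0.1% BSA than with a few percent. That matters whenever we compare cellulose with a soluble donor. But look at what is in these tubes. The only donor is dissolved xyloglucan, on which extra BSA makes little difference, so the ordinary recipe serves perfectly well.

Run equal volumes of both samples in triplicate, within the assay's linear range, and subtract heat-inactivated blanks. Then divide the refrigerated sample's activity by the freshly thawed sample's activity, and report that as the fraction remaining.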